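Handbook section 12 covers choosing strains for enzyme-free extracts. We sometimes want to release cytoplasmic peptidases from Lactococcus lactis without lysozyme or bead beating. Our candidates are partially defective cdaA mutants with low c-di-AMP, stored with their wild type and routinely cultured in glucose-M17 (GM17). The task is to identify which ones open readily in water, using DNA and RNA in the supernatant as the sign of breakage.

1. Use GM17 at 30°C for starters only. Cells harvested from it, or from heart infusion, may resist water, causing you to discard a useful strain.
2. Dilute every strain 1:100 into unsalted broth containing 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4 per liter. This choice matters most, because the final medium governs whether fragility shows.
3. Grow extra mutant tubes with 0.05 to 0.2 M NaCl as rescue controls. Salt protection outlasts washing, so these should release less.
4. Pellet 1.5 mL at an OD600 of about 0.5, so that biomass matches.
5. Wash in 0.1 M potassium phosphate, pH 6.5, with 10 mM MgSO4, then in a tenfold dilution. Save both washes, since cells may break early.
6. Suspend in 100 µL water and, within a minute, spin at 17,000 × g for 3 minutes. Run 20 µL of supernatant on agarose, where brighter bands indicate more lysis.
7. Retest negatives from another medium before rejecting them. Support for this broth is limited and qualitative, and why it works is unknown.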